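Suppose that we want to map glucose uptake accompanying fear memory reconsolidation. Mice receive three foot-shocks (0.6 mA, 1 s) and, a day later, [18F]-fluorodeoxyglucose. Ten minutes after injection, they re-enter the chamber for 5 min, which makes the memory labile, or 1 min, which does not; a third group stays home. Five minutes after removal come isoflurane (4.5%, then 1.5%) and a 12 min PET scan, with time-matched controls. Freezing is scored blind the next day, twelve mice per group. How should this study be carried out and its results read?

My first concern is whether tracer is still available during recall. An intravenous bolus would be largely cleared from blood within ten minutes, but intraperitoneal delivery keeps supplying the brain through re-exposure and the following wait. I would therefore inject intraperitoneally, accepting some background from the home cage.

Could isoflurane disrupt the labile trace selectively in the 5 min group? A brief anaesthetic would have to derail hours of restabilisation, and isoflurane impairs new learning much more readily than it erases earlier memories. I think substantial loss is unlikely, and next-day freezing checks for it. Most of the imaged tracer is also trapped before induction, so later amnesia would not undo that signal.

I would proceed, keeping fasting, warmth and handling uniform, matching injection-to-scan intervals between compared groups, and normalising regional uptake to whole brain. I expect freezing to remain high in all three groups. Differences from home controls reflect recall, arousal and chamber exposure, while the 5 min versus 1 min contrast identifies candidate regions engaged as the memory becomes labile, although it includes the longer exposure too. I would report this as uptake accompanying reactivation and the onset of reconsolidation, since the later hours are not sampled.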